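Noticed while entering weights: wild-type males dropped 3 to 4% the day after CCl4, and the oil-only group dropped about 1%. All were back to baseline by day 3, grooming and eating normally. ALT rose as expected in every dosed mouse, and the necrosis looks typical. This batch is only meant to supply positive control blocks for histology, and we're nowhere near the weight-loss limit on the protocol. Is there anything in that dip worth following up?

No, that dip needs no follow-up. A 3 to 4% loss the day after CCl4 is expected, because mice eat and drink less during the acute injury. The 1% in the oil group is within normal daily variation and the effects of handling.

With weights back to baseline by day 3, normal behavior, raised ALT and typical necrosis, the batch has done what you needed. Record the weights as usual and go ahead with the blocks. Noting the dose, harvest time and ALT against each block will make it easy to pick a matching positive control later.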